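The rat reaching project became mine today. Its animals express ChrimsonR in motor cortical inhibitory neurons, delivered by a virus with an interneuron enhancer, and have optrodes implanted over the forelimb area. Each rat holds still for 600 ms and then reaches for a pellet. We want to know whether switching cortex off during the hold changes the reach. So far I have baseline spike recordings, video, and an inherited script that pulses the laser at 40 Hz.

I need cortex working again for the reach. Inhibition driven through interneurons can far outlast channel and synaptic decay, so 40 Hz might impair the movement directly. About 10 Hz, with 2 ms pulses at 2 mW, can suffice in mice, but that evidence is slim and may not transfer to rats. I will record awake animals at 5, 10, 20 and 40 Hz, scoring suppression as one minus train firing over baseline firing. Then I will keep the slowest train that nearly abolishes spiking, provided activity returns promptly after the hold.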